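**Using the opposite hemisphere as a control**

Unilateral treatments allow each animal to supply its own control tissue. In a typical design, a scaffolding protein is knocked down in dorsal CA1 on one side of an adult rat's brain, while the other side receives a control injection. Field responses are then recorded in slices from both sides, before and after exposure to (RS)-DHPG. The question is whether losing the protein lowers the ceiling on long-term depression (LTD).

Pairing controls for differences between animals, but a ceiling can be measured only at saturation. The conventional 100 µM delivers approximately half-maximal LTD, because the dorsal EC50 lies near 120 µM. A deficit there might disappear with more agonist.

Compare the hemispheres at about 1 mM, and treat further pairs with 3 mM. Match slice position and cutting, and apply fresh, pH-checked drug for ten minutes. Express LTD as 100 × (1 − gradient after / gradient before), using the gradient of EPSP slope against fibre volley amplitude at baseline and 40 minutes after washout begins.

To estimate sensitivity too, distribute vehicle, 10, 30, 100 and 300 µM among additional slices. Fit LTD = maximum × C^h / (EC50^h + C^h), with C denoting concentration and h left free. Compare maximum and EC50 separately, accounting for pairing.

Evidence for these concentrations is modest, so each side must show a well-determined plateau, with similar LTD at 1 and 3 mM. Selectivity at these levels also needs confirming, through stable volleys and prevention by combined mGlu1 and mGlu5 antagonists.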